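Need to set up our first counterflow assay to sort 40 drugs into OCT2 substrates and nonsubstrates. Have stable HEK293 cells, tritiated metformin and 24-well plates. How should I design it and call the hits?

I'd use competitive counterflow: load to steady state, then add drug with the labelled metformin still present. Substrates usually drive label out by exchange, whereas pure inhibitors block both directions and leave counts roughly unchanged.

Seed about 200,000 cells per poly-D-lysine-coated well, two days ahead. Use HBSS with HEPES, pH 7.4, at 37 °C, with 10 µM metformin at 0.5 µCi/mL. First find the loading plateau (try 5 to 60 minutes), aiming for at least fivefold over control cells. Then add 10 mM unlabelled metformin and choose the earliest time giving a clear drop, trying 1 to 15 minutes.

Measure each drug's approximate IC50 and test at ten times that, solubility permitting, with matched DMSO below 0.5%. Finish with three quick ice-cold washes, lyse in 0.1 M NaOH, neutralise and count. Each plate fits five drugs in triplicate, plus vehicle, 10 mM metformin and a blocker such as decynium-22. Repeat on three days.

Scale vehicle to 0% release and metformin to 100%. As a starting rule, call hits when release reproducibly exceeds both the blocker's effect and three vehicle standard deviations. Check hits for toxicity, since leakage mimics exchange.

Treat negatives as provisional, because slow or lipophilic substrates can be missed. Some OCT1 substrates slow probe efflux, and OCT2 may behave similarly, so keep release values below 0% and follow those drugs up too. Confirm hits and important negatives by direct LC-MS uptake against control cells. If metformin's window is poor, switch to tritiated MPP+.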